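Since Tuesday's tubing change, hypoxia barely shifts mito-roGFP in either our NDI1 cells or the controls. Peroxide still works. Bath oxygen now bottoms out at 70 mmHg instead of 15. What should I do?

The new tubing is almost certainly letting oxygen in, through either its wall or a loose fitting. At 70 mmHg, mitochondria still have plenty of oxygen, so you'd expect little response in either line, and the peroxide result shows that the probe works. Refit the old type of tubing if you can.

Silicone is the likeliest offender because it's very permeable to oxygen, and thin PTFE also lets a fair amount through. Use stainless steel or PEEK for the long runs, with short Viton or PharMed sections where you need flexibility or a pump segment. Keep the line short and reseat every connector, including those on the gas supply. If the material hasn't changed, check the bore and length, since slower delivery gives the solution longer to pick up oxygen. Collect the outflow for a minute and compare it with your old rate.

To locate the problem, measure oxygen in the reservoir, at the chamber inlet and in the bath, avoiding air contact as you sample. A high reservoir reading points to the gas line or poor bubbling, a rise by the inlet points to tubing or fittings, and a rise only in the bath points to slow flow or a disturbed cover. Check the sensor's zero in fresh sodium sulfite while you're there.

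If you need to record before replacements arrive, sleeve the line in wider tubing flushed with nitrogen. Bubble the reservoir for at least thirty minutes, blow the hypoxic gas over the covered bath, and raise the flow if the cells tolerate it. Keep 5% CO2 in the mix if you use bicarbonate, and recheck bath temperature after changing the flow.

Before using more NDI1 cells, confirm that the bath reaches about 15 mmHg as quickly as it used to and that a control coverslip responds. Repeat the hypoxia runs made since Tuesday, as they can't tell you whether NDI1 affects the response.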